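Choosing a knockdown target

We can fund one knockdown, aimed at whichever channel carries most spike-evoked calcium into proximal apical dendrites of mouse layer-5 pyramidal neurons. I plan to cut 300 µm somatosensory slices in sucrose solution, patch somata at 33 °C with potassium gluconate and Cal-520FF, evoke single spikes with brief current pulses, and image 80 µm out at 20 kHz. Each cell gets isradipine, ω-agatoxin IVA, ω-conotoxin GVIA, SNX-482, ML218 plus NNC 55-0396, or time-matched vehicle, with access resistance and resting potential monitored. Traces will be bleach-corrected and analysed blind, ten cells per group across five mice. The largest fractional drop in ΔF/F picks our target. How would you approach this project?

We want each drop in fluorescence to represent the calcium that the blocked channel normally carries, which requires a linear indicator and an unchanged spike. Cal-520FF has low affinity, so saturation and added buffering should be modest with single spikes. Bleaching and rundown are covered by the correction and time-matched vehicle. Gluconate binds calcium weakly, but does so in every group and is unlikely to reorder them.

The blockers are harder to dismiss, because in current clamp they can also reshape the spike. Calcium entering through one channel type can open neighbouring BK potassium channels, which help repolarise the dendrite. If N-type channels do that here, conotoxin would remove their calcium while widening the spike and admitting more through the remaining channels. A major carrier could then show a small drop, or even a rise, though labs report mixed results on this effect. SNX-482 has a more direct problem: it also inhibits Kv4 channels, which restrain back-propagating spikes, so it could hide the R-type contribution.

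Would we notice? Access resistance and resting potential could both stay steady, and a normal somatic spike would not guarantee a normal waveform 80 µm out. Imaging at 20 kHz might reveal prolonged influx, but ranking by ΔF/F discards that information. We could therefore choose the channel whose loss is least compensated, while missing the one carrying most calcium.

I am fairly confident that spike distortion is a real risk, though less sure that it would change the winner. I would keep the panel and make one addition before funding the knockdown. We should record the normal dendritic spike at 80 µm, then replay it as a fixed voltage command through a dendritic electrode, with sodium and potassium channels blocked, and repeat the drug comparison while imaging beside the pipette, where voltage control is best. The largest drop under that fixed waveform should pick our target.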